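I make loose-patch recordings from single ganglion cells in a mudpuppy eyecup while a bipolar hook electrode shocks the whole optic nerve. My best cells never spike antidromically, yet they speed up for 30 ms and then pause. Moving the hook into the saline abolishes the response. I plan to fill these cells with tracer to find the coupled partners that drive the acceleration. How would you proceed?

Before tracing partners, test whether the acceleration needs any. Nerve shocks may make the recorded cell itself more excitable, even without antidromic spikes or a response to saline shocks. Hold each cell, wash in 100 µM meclofenamic acid to block gap junctions, and repeat the shocks, measuring acceleration and pause independently. If the pause goes while the acceleration stays, the drug has acted, and only the pause can be credited to coupling. Intrinsic excitability then becomes a plausible, unproven explanation for the acceleration, whatever the tracer labels.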